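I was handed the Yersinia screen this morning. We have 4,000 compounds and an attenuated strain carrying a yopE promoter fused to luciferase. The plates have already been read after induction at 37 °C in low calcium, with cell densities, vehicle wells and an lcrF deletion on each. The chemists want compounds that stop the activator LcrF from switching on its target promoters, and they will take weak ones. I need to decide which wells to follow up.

Could weak hits be invisible here? That happens when the target is secretion, because an export block dims the reporter only through feedback, which seems to need about 70% inhibition or more. I would then have to assay supernatants for every compound. But the chemists are after LcrF-driven transcription, which is what this reporter measures, so partial inhibition should give partial dimming.

I'll rank wells by luminescence per cell density, set the cutoff from replicate noise, and retest the hits. Then I'll exclude toxicity and luciferase inhibition, and check unrelated genes and virulence plasmid copy number.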